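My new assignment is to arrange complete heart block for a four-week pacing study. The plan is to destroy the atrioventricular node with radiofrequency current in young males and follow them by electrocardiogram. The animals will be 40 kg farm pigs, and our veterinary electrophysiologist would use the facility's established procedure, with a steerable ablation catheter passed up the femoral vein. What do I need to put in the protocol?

Burning this node brings a rat problem to mind. In Sprague-Dawley males near 200 g, an electrosurgical needle driven into the heart at 20–25 W often sticks and causes fatal bleeding. Labs differ on this, and some use needles successfully, so for those rats I would pilot a polished, blunt 0.8 mm surface tip, counting bleeding deaths and lasting block.

That problem requires a needle embedded in the heart. Our electrode arrives through a vein and rests against the inner lining, so there is no embedded needle to withdraw. Catheter ablation is established in pigs, and I can write up the usual steps.

1. We will anesthetize and ventilate each pig under the approved protocol, provide analgesia, attach the return electrode and record a baseline electrocardiogram. A defibrillator will be at hand.
2. We will implant the pacemaker and confirm ventricular capture before ablating, since the escape rhythm can be too slow to support the animal.
3. The electrophysiologist will advance the catheter to the right atrium under fluoroscopy and locate the node from the anatomy and the His bundle signal.
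4. She will deliver energy at the facility's normal settings, watching temperature, impedance and rhythm.
5. We will briefly lower the pacing rate to confirm that atrial and ventricular beats are independent. After the customary waiting period, she will ablate again if conduction has returned.
6. We will withdraw the catheter, control bleeding at the access site, program the study's pacing rate and give routine postoperative care.
7. We will record electrocardiograms and interrogate the pacemaker at the scheduled visits through week four.

I will submit the catheter procedure unchanged and book the suite.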